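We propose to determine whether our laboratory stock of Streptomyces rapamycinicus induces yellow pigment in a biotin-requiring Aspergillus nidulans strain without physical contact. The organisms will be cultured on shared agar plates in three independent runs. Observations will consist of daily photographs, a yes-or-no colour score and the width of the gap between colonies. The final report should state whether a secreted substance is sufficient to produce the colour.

The main design decision is to use nutrient-free agar, with each organism fed from its own plug. This bacterium releases the inducer polaramycin B, and thin mycelium on such agar turns visibly yellow before the colonies meet. Qualitative observation suggests that the colour is much harder to detect in dense growth on minimal agar, where a negative score could be mistaken for the absence of a signal.

1. Make the plates from agar whose only additions per litre are 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄.
2. Remove two 15 mm discs from opposite sides. Refill the fungal well with Aspergillus minimal agar plus biotin, and the bacterial well with M79 agar.
3. Apply 1 µL of spore suspension to each plug, using 5 × 10⁶/mL for A. nidulans and 5 × 10⁸/mL for S. rapamycinicus.
4. In every run, include fungus-only plates with a sterile M79 plug. These establish whether the media alone colour the fungus.
5. Add a test that excludes unseen contact. On small plates, replace the bacterium with 10 µL of sterile-filtered supernatant from a seven-day liquid M79 culture, and give matching plates uninoculated M79. Weaker colour is expected than with the living colony.
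6. Hold all plates at 30°C for seven days, photographing them under constant lighting.
7. Score coded images as positive when the side facing the bacterium or supernatant is yellower than the matching control. For living pairs, count only images with an open gap. Tabulate each run separately.

If the supernatant reproducibly gives colour, we will report that a secreted substance is sufficient. If it does not, we will compare concentrated bacterial extract with an extract of medium alone. Colour specific to the bacterial extract will support the same conclusion, while no colour will be reported as no diffusible activity detected from our stock.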